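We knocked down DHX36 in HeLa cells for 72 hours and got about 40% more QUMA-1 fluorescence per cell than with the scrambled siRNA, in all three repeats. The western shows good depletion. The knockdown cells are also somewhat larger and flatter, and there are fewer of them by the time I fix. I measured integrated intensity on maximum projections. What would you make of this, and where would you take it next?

I wouldn't call this more quadruplex yet, because cell size could explain the whole 40%. Integrated intensity rises with area, and bigger cells usually contain more RNA. Maximum projections add a bias, since they capture more of a flat cell's signal than a thick one's. A real increase is plausible after losing DHX36, but three repeats would reproduce a size effect just as well.

Start with the stacks you have. Make background-subtracted sum projections and plot total cytoplasmic intensity against cell size for both groups, using volume if you can segment it, or area otherwise. If knockdown cells are brighter at matched size in each repeat, that's encouraging. If both groups follow one line, size is the likely explanation. Simply dividing by area can hide a real effect, because flatter cells are thinner.

Next, I'd fix at 48 as well as 72 hours, hoping to catch depletion before the shape changes, and adjust seeding so the final densities match. Measure total RNA with a stain such as SYTO RNASelect on parallel coverslips, checking that it suits your fixation, and include an RNase control. More QUMA-1 relative to total RNA is the result you want. Use integrated DAPI to compare cells at the same cell cycle stage, since fewer, larger, flatter cells suggest arrest. It's also worth staining for G3BP1, as DHX36 loss can promote stress granules, which concentrate RNA into bright foci.

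If the difference survives, repeat with a second siRNA, then rescue with siRNA-resistant DHX36 alongside a helicase-dead version. Rescue by only the active enzyme would tie the signal to unwinding. Cytoplasmic, RNase-sensitive BG4 staining would give you independent support.

If it vanishes after correction, DHX36 may still affect a subset of transcripts too small to shift the whole-cell signal, and I'd move to reporters of known targets with quadruplex-disrupting mutations as controls.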